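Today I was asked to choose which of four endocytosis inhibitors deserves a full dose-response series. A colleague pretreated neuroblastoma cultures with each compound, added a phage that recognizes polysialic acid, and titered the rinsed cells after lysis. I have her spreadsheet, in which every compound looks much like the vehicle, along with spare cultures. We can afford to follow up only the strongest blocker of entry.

Her numbers arise from two pools, phage within cells and phage stuck outside, and both make plaques. If the outer pool dominates, even a perfect inhibitor will resemble vehicle. I cannot rank anything yet.

An acid rinse could harm the cells without clearing that pool, and protease would leave some of it infectious. I'll repeat the exposure and compete it off. After two medium washes, the wells get three fresh changes of medium containing 1 mg/mL polysialic acid, five minutes apiece in the 37 °C incubator, then five PBS washes. I'll harvest and titer lysed cells alongside matched unlysed cells for every compound and the vehicle.

Uptake is the lysed titer less the unlysed titer, and inhibition is 1 − (uptake with compound ÷ uptake with vehicle). A large unlysed share means I must strip further before ranking.

The procedure has had little testing across cell lines, so I'll verify that cells loaded at 4 °C come clean. I should also remember that a compound altering phage survival inside cells would shift these counts too.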